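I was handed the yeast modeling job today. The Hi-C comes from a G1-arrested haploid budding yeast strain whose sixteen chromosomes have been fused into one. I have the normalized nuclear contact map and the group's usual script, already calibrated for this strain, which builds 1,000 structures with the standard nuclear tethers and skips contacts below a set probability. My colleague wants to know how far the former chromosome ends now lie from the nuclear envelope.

This map pools ligations from many nuclei, so pairings that vary from cell to cell come out faint. With multiple chromosomes, I would worry about skipping faint interchromosomal entries, since there are enough of them to govern radial placement when taken together. But this strain has a single nuclear chromosome, present in one copy. Even contacts between formerly separate chromosomes now fall within the same chain, and lowering an interchromosomal threshold would recover nothing. I will run the calibrated script unchanged and report the envelope distances with their spread across independent runs.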